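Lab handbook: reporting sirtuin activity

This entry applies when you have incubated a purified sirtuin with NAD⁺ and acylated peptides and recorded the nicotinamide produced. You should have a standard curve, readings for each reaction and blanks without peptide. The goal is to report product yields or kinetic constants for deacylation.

1. **Calibrate every enzyme and substrate pair against actual product.** Genuine substrates can trigger NAD⁺ hydrolysis without being deacylated, and peptide-free blanks miss this. For Sirt4 with hydroxymethylglutaryl (HMG) peptide, assuming 1:1 overstates product roughly 2.5-fold.
2. **Sample at both ends of the nicotinamide measurement.** Stop each aliquot with one volume of 0.5% trifluoroacetic acid so that both readouts cover the same period.
3. **Quantify both peptide forms by HPLC or LC-MS with standards.** Matching substrate loss and product gain supports good recovery.
4. **Compute f = deacylated peptide formed / blank-corrected nicotinamide.** This is the productive share of turnover.
5. **Include an acetyl control.** It should approach 1, so a shortfall calls for checking calibration and recovery. Passing does not validate other acyl groups.
6. **Multiply yields, kcat and kcat/KM by f.** First confirm that f is constant across times and substrate concentrations, because a single multiplier otherwise misleads.
7. **Reserve the fallback of 0.4 for Sirt4 with HMG peptides.** It rests on sparse evidence, so measure product whenever accuracy matters.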